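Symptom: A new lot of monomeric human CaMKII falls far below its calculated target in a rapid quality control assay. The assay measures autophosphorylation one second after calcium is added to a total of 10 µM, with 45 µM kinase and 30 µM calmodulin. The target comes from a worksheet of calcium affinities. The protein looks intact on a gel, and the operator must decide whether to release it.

Rejecting the lot now could discard good enzyme. With brief reactions and limited calcium, targets based on equilibrium calmodulin loading can be around a hundred times too high, even after the severalfold loss from letting only fully loaded calmodulin bind.

Recalculate the target with rate equations for each calmodulin lobe. Conserve total calcium, allow partly loaded forms to bind kinase, and follow subunit pairing and phosphorylation to one second. The error estimate lacks experimental validation, so assay a trusted lot alongside the new one before deciding.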